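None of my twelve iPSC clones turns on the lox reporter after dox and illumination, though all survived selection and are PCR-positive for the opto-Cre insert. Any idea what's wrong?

My first suspect is silencing of the dox-inducible promoter, which is common in iPSCs and compatible with both drug resistance and a positive PCR. Test three clones in parallel:

- Stain for Cre after 24 to 48 hours of fresh dox at 1 µg/mL. If it's absent, confirm that rtTA is expressed. For silencing, rebuild with CAG-driven rtTA and a UCOE or insulators, ideally at AAVS1.
- Transfect plain Cre as mRNA or a CAG plasmid. No switching despite good delivery means a silenced or faulty reporter.
- If both pass, check the wavelength, measure power at the cells and run an exposure series, reading at 72 hours. If that fails too, sequence the insert. Cre with PhoCl and ERT2 on both ends can photoconvert without recombining, so if that's your layout, try full-length Cre-PhoCl-ERT2-ERT2, which needs only one cleavage.

Meanwhile, transient opto-Cre mRNA bypasses promoter silencing and could keep experiments moving.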